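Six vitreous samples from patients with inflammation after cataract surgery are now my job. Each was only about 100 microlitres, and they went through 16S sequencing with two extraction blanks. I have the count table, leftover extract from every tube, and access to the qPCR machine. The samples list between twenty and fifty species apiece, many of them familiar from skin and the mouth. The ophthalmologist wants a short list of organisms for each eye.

My first instinct, like anyone's, is to cross off the species in the blanks and send what survives. That would leave plenty of false positives. Most reagent species are so dilute that a PCR receives one molecule or none, so an eye's reaction can catch one that both blanks missed. Plausibility won't rescue me, since skin bacteria are common in both reagents and eye infections.

What I need is a measure of background inside each sample.

First, I'll divide each blank extract into about five PCRs and see whether they share a dominant contaminant. Dividing finished product would give near-perfect agreement and conceal the randomness.

If they do, I'll remove clusters with fewer than 50 reads and write down the five biggest contaminants in each control. For every eye, I'll find whichever of those is most abundant there and call its abundance C. This is the step that matters most: C comes from that eye's own reads.

Anything above C is accepted, even if a trace occurs in a control. Anything from 0.2 × C to C is "likely present", provided no blank contains it. I'll keep that hedge in the report, because strays can approach C. Anything lower stays off, however convincing its name.

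An eye with no dominant contaminant gets qPCR, and I'll accept its taxa only if the load is substantial. Where load is low and there is no steady reference, I'll amplify replicates and believe only what recurs and isn't explained by the controls.

The 0.2 rests on one lab's experience. I'll scale each taxon in my blank replicates to that replicate's top contaminant, put the cutoff where sporadic taxa start multiplying steeply, and test it on a diluted, staggered mock community. New reagent lots will need a recheck.

Finally, I'll note that I can't resolve a true organism that is also a dominant contaminant, or exclude contamination during collection or between samples.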